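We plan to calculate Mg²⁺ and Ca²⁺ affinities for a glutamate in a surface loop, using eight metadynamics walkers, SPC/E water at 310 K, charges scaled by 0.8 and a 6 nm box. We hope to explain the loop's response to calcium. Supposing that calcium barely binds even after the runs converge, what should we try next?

Start with whatever you have made identical for two things that differ. Each has its own best conditions, so a common choice can land near one's and far from the other's, and the ranking then reflects the choice. Maize breeders meet this when a line that resists aflatoxin contamination at the customary screening temperature loses its whole advantage in greater heat.

For you, the common choice is the scaling factor. A value of 0.8 handles Mg²⁺ acceptably but leaves Ca²⁺ binding to carboxylate about 3 kJ/mol too weak, probably because calcium keeps more of its charge beside oxygen. You could dismiss a real calcium site.

So before altering the loop, simulate each ion with acetate. Try 0.80 for magnesium and 0.85 for calcium, applying each factor to the acetate too and keeping the box neutral. Adjust until the standard binding free energies fall within experiment: −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺. Then rerun the loop, reporting its selectivity beside acetate's.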